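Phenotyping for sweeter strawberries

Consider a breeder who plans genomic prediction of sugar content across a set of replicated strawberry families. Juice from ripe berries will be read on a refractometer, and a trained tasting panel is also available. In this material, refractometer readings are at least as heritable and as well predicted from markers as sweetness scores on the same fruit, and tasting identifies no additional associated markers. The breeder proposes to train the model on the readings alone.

The breeder should use the refractometer as proposed. An instrument earns its place as the primary phenotype by carrying at least as much usable genetic signal as the alternative, and this one does so in the families concerned.

Caution is needed when an instrument is adopted merely because it is objective or correlates with human ratings. Strawberry firmness illustrates the risk. Among families ranging from soft to very firm, hand scores of skin and flesh reveal associations that a non-destructive compression tester misses, despite a positive correlation between the methods.

Here the choice has firmer support. The readings already match or exceed the panel's scores in heritability and predictive ability, and the panel contributes no extra markers. Making sweetness scores primary would add labour with no demonstrated gain for predicting sugar content.

The work can therefore proceed in the ordinary way. The breeder samples ripe fruit from each replicate, records soluble solids, obtains adjusted genotype means from a mixed model, and trains the prediction model on those means.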